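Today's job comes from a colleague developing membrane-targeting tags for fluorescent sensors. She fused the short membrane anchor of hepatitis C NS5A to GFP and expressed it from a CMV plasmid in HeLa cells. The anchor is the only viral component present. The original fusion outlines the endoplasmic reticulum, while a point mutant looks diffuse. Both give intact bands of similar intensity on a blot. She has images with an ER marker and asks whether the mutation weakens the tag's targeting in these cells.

I should compare the two fusions directly, scoring overlap with the ER marker in randomly chosen cells of similar brightness.

Unrelated, equally impaired control mutants matter when a replicon mutant might look different merely because it replicates less. Here there is no replicon, and her question concerns the plasmid-expressed tag itself. Consistently lower overlap therefore supports weaker targeting in this system. NS5A localization reports differ between labs and expression systems, so I will check independent transfections and keep the conclusion to her construct and cells.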